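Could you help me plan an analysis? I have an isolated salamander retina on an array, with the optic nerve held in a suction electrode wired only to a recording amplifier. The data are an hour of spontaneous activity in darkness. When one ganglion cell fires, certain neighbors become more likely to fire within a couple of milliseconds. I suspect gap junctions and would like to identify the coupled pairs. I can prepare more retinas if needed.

The usual first move is to compute cross-correlograms and read narrow peaks flanking zero as evidence of electrical coupling. That is appropriate here. Brief excitation becomes misleading after massed shocks to the optic nerve, which may change the cells' own excitability and mimic a network response. Your nerve electrode only records, and the spikes are spontaneous, so you can proceed normally.

1. Check spike sorting, especially for duplicated units and missed overlapping spikes.

2. For each pair, histogram spike time differences over ±50 ms in 0.5 ms bins.

3. Compare these with correlograms from spike trains jittered by about 10 ms, correcting for the number of pairs and lags tested.

4. Look for sharp peaks a millisecond or two on either side of zero, which suggest reciprocal coupling. Broader humps usually indicate shared input.

5. Plot excess coincidences against the distance between cells.

For confirmation, record a fresh retina before and during 100 µM meclofenamic acid, allowing for changes in firing rate. If the sharp peaks fade, report those pairs as probably coupled.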